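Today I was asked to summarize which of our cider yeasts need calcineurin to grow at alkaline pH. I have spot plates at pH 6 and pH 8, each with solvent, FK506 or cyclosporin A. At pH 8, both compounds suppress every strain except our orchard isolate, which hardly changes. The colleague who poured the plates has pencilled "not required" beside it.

I expect deleting calcineurin to hurt more. The drugs bind different partners, yet both can inhibit incompletely in one strain while stopping its relatives. Barring dominant off-target toxicity, their effect is a probable minimum. Evidence for this is thin, so I will compare two independent knockouts per background with treated and untreated parents at both pH values. Any advantage the orchard knockout keeps on agar might disappear in liquid, so I will also follow triplicate shaken cultures for up to 96 hours before accepting that pencilled verdict.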